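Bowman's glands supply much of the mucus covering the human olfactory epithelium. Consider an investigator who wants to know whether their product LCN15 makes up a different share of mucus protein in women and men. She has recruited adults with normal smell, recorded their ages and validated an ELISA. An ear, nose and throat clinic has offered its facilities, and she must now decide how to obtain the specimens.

The preferred specimen is a small lavage taken with the head inverted. The subject kneels with the forehead on the floor, and 1 mL of saline at 37°C is run into one nostril. After one minute the subject stands. The escaping fluid is collected, frozen at once in liquid nitrogen and held at −80°C. Dividing LCN15 by total protein removes the effect of dilution, and the groups are compared at similar ages.

Guiding a sponge into the olfactory cleft looks more exact and recovers more concentrated protein. Neither feature establishes olfactory origin, however, and lavage is about an order of magnitude richer in LCN15 per unit protein. Liquid is thought to reach recessed patches of olfactory mucosa that a sponge largely misses.

This mechanism is unproven and the evidence is narrow, so origin should be verified. Respiratory mucus is collected with a sponge left in the nostril for ten minutes, and the specimen's LCN15-to-protein ratio is divided by the respiratory ratio. Values of several tens are expected. A low value calls first for a review of posture.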